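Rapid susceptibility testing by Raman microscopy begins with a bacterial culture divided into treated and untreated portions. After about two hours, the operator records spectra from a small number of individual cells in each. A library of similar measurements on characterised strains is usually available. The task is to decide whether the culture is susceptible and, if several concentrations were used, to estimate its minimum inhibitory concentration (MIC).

Susceptible cells in one culture can respond to the same drug in opposite ways. With gentamicin or amoxicillin, some E. coli cells gain nucleic-acid intensity while losing protein intensity, and others show the mirror image. Near the MIC, about half look untreated. Averaging therefore erases much of the signal and favours false resistance, while no single plane separates both responding groups from the unchanged cells between them.

The remedy is to classify first and combine afterwards. Express each corrected, normalised spectrum as its difference from the mean control of the same strain and day. For each drug, train a support vector machine with a radial kernel to distinguish untreated susceptible cells from those given inhibitory doses. This kernel can enclose the central cluster and recognise departures on either side.

Then count the verdicts. An affected majority at the susceptible breakpoint indicates susceptibility, and an unaffected majority at the resistant breakpoint indicates resistance. The concentration where the majority switches approximates the MIC.

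Validation covers few strains, and the gain over averaging is unquantified, so compare both on days withheld from training.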